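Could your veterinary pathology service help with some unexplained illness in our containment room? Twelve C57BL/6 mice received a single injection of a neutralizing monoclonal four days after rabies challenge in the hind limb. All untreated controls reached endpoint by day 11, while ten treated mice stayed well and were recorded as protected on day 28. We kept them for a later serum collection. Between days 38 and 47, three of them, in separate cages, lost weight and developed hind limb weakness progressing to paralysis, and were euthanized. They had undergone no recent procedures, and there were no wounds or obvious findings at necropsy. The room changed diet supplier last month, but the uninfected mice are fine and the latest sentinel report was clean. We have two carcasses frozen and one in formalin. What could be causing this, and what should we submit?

The likeliest cause is delayed rabies. A single antibody dose can suppress infection without clearing it, so even immunocompetent mice can die over two months after challenge. Relapse varies between models, so confirm by testing. Diet or intercurrent infection is much less likely given your healthy uninfected mice.

Treat the carcasses and seven survivors as infectious. Notify your veterinarian and biosafety officer today, and refer any possible staff exposure to occupational health immediately.

Arrange submission with a rabies-capable laboratory:

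- Send both frozen carcasses for brain antigen testing and RT-PCR of brain and cord, with glycoprotein sequencing if positive to check for escape.
- Send the fixed carcass for histopathology and immunohistochemistry of brain, cord and dorsal root ganglia, which also covers alternative diagnoses.
- Include any stored sera for antibody levels.

More may relapse, so check survivors twice daily, ideally to about day 100 if your protocol allows. Test their CNS by RT-qPCR at termination, and treat the day 28 protection figure as provisional.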